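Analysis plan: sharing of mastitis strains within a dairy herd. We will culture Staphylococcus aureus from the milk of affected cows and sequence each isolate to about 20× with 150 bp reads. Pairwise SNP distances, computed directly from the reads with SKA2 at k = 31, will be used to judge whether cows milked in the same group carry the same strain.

We will lower the minimum k-mer count. At this depth the default of 5 discards most true SNPs in simulated pneumococcal and tuberculosis reads, while 3 recovers about nine in ten. Such losses here could falsely link cows. We will therefore run `ska cov` on the shallowest isolates, choose a cutoff from their counts, and build a few at both that value and 5. Provided missing sites fall and `ska nk` totals approach 2.8 million, the genome size, all reported distances will come from a full rebuild with the lower `--min-count`.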